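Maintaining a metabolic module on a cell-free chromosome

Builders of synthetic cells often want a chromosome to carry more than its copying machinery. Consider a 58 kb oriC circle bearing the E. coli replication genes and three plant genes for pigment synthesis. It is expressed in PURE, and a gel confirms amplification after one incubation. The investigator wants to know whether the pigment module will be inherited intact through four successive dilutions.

Loss of cargo requires two events: a shortened circle must form, and it must outgrow its parent. The customary remedy, encapsulation, addresses competition. Over a few passages from clean stock, it can be simpler to address formation, which probably involves breakage followed by religation. Shared proteins do not by themselves doom a bulk reaction.

The practical measure is to supply 8% (w/v) dextran 200,000 in both the reaction and the surrounding dialysis buffer at every passage. A 10 µl reaction with 50 pM chromosome is shaken against 150 µl of buffer for nine hours at 37°C. Once intermediates have been completed, the full-length supercoiled species is measured against gel standards. Its output-to-input ratio, F, sets the next dilution, and cumulative doublings equal the sum of log2(F).

Stable inheritance appears as a steady F without accumulating smaller bands. Because the mechanism remains hypothetical and new cargo needs its own test, an uncrowded series is followed for at least three passages, and the final origin and module are sequenced. Larger chromosomes or prolonged propagation may still require compartments.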